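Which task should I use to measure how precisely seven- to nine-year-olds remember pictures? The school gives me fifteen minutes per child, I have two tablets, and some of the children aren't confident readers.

I'd use a two-choice picture version of the Mnemonic Similarity Task, whose object photographs are free from the Stark lab. Children study objects, then see each beside a close lookalike and tap the one they saw. It needs no reading and avoids the standard "old/similar/new" decision, which children can find confusing.

Start with four practice trials with feedback, saying aloud, "Tap the one that's exactly the same as before." Then run two blocks, each with 24 pictures shown for three seconds with a spoken "indoors or outdoors?" question, followed by 24 self-paced choices. That should take about twelve minutes, including settling in. Choose familiar objects across the supplied similarity levels, and balance which side is correct.

Score the proportion correct, with 50% as chance. Add about six extra studied pictures, each tested against an unrelated object, to spot children who weren't attending. Pilot with five or six children, including the youngest, and adjust similarity until accuracy averages about 75%.

Forty-eight trials should suit group or age comparisons, but individual scores will be rough. If you need precision as a continuous error, have children drag each object back to its studied position, though that measures memory for location.

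With headphones, recorded instructions and seats facing apart, you can test two children at once. Make sure the task runs offline, and lock the tablets to it.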